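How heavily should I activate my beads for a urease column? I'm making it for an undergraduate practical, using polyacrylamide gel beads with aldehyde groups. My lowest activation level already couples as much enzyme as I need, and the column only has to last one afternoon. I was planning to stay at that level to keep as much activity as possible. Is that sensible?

The standard advice is to activate sparingly so that multiple bonds don't distort the enzyme, and its weakness is that it assumes a harmless backbone. On lignin and perhaps other hydrophobic materials, sparse groups can slash activity, probably through contact with bare surface. There you would start with dense groups or a hydrophilic coating and check adsorption on quenched carrier.

Your beads are polyacrylamide, which is hydrophilic and adsorbs very little protein, so the assumption holds. Stay at your lowest level, couple and wash normally, and assay the beads before class.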